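Stop-codon recoding is supposed to give bacteria a way of making phosphorylated protein. I read that in hosts lacking the termination factor RF1, dense, cool cultures yield well but mostly insert ordinary amino acids. The chain gets finished either way.

My other reading was on Golgi export. With the sorting factors BIG1/2 inhibited, cargo still drains through microtubule-dependent tubules, and it stalls when microtubules go too. In both, a healthy total hides a switch of mechanism.

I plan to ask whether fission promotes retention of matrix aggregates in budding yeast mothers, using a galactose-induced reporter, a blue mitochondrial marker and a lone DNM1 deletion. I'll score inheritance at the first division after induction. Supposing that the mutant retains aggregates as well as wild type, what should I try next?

My score is also a total, blind to mechanism, so an unchanged value could mean that something else has taken over. Here that something is known: fusion without fission makes nets, and aggregates accumulate in them. Nets would rescue my retention as tubules rescue export, and I would undervalue fission. Unlike the Golgi work, my next step needs new strains.

I'll delete FZO1 in the dnm1Δ background to obtain tubular mitochondria, and use that as the real test. I'll separately delete MGM1 in dnm1Δ to probe residual clustering through the matrix. After 90 minutes of induction, I'll track cells for another 90. Slower clustering with more inheritance would implicate remodelling, although not fission alone.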